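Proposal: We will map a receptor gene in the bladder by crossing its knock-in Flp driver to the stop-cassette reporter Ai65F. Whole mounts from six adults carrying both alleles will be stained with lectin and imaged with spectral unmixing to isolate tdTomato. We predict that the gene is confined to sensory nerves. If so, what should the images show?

Review: Most readers would worry about autofluorescence, but your spectral unmixing addresses that. My concern is that the prediction relies on a blocked component giving no output. Suppression is often incomplete, and what gets through is credited to something else. Speech software set to remove the variation in a speaker's vowels can leave much of it in the headphones, probably through tracking and filtering errors.

Your nominal zero is the reporter without Flp. Any light it gives will enlarge the map, and could make you abandon a correct nerve-only hypothesis.

Expect red vessels alongside any labeled nerves. Ai65F can make real tdTomato in bladder, tracheal and gut vessels with no driver at all, although the evidence is qualitative and the mechanism unknown. Please add bladders from reporter-only mice, matched for reporter copies, staining and exposure, and exclude labeling that both genotypes share. Nor should you promise abundant nerves: such a cross can report well in one ganglion and miss most expressing neurons in another, so check labeled and unlabeled neurons for the transcript.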